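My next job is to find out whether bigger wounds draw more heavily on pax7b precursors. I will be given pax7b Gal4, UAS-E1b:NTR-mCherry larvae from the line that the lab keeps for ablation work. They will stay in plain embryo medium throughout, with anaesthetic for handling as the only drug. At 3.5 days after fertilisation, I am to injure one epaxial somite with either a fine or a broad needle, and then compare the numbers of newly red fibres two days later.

The line makes me pause, because I associate it with a counting problem. When its precursors have been killed with metronidazole and the muscle is then wounded, fibres can become red for a short time, and scoring them overstates the precursors' input. In that experiment I would follow each fibre through early images and keep the fading ones apart.

My larvae will never see metronidazole, though. Carrying nitroreductase does not amount to being ablated, and a wound by itself does not bring on that temporary labelling. Newly red fibres are a reasonable measure of precursor contribution in these fish, so I can use the ordinary before-and-after comparison.

1. I will select healthy larvae with clear reporter expression, assign them randomly to the two needles, and give each its own well so that I can match its images.
2. I will take a stack through the target somite before injury. Plenty of superficial fibres may be red already, and I need to know which they are to call anything new.
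3. I will wound the same somite position in every fish and note the extent of the damage, since that is the variable I am testing.
4. Two days later, I will find that somite again and repeat the stack with the same settings.
5. With the needle size concealed, I will count fibres that are red now and were not at baseline. I will step through the slices so that I count each fibre once and do not mistake small red cells for fibres.
6. I will compare the counts between groups, treating each larva as one observation.

The result will describe what the labelled precursors supply. It will not cover all repair, because unlabelled cells may contribute as well.

That is enough for this question. I will schedule the two imaging sessions and read the newly red fibres as precursor contribution.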